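# Measuring ACAT recovery after inhibitor washout

To time the recovery of acyl-CoA:cholesterol acyltransferase (ACAT) after inhibitor washout, it is natural to pulse intact cells with labeled oleate and expect a return to vehicle levels. Instead, in N9 mouse microglia given the ACAT1 inhibitor K-604 at 0.5 µM for four hours, washout sends esterification well above vehicle. Activity in lysates assayed in mixed micelles with excess cholesterol simply returns to vehicle levels once the cells have spent about an hour in drug-free medium.

The overshoot also occurs in human SH-SY5Y and hamster CHO cells, and follows treatments as short as five minutes. Another ACAT1 inhibitor, F12511, behaves differently, still inhibiting strongly after eight hours of washing. Neither the overshoot nor the recovery time is established for other inhibitors, ACAT2, primary cells or tissues, and micelle recovery time may differ outside N9.

In N9 cells, four hours of either inhibitor at 0.5 µM raises cholesterol in mitochondria-associated ER membranes, where ACAT1 is enriched. With K-604, whole-cell cholesterol is unchanged. Extra substrate is a likely but unproven explanation for the overshoot, and ACAT1 itself also accumulates in these membranes, which could contribute. Don't read the gap between the assays as a measure of cholesterol buildup.

Measure enzyme recovery in micelles, and start there in similar systems. Wash treated and vehicle cells identically, harvesting before washout and at intervals such as 30, 60 and 120 minutes. Lyse each well of a six-well plate in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. Add 10 µL lysate to 100 µL micelles containing 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate.

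React with radiolabeled oleoyl-CoA for ten minutes at 37°C. Extract with chloroform:methanol (2:1), separate by TLC and count the cholesteryl ester band. Express activity per milligram of protein as a percentage of time-matched vehicle.

Inhibition from treating cells with sub-micromolar K-604 remains detectable despite the detergent and dilution. With your own compound and cells, first confirm that lysate from treated, unwashed cells is still inhibited, since the assay cannot otherwise time recovery.

The intact-cell pulse is still right for measuring esterification in living cells. When the question is how quickly the enzyme recovers, use the mixed micelle assay.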